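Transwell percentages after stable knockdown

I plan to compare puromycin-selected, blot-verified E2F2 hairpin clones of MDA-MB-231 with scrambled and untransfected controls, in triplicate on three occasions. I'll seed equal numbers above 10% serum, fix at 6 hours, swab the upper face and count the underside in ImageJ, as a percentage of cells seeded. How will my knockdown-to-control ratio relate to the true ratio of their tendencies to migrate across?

Your measured ratio should be close to the true ratio, within ordinary counting and well-to-well error. If knockdown cells are half as likely to cross in 6 hours, you should get about 0.5.

Each percentage is the number of cells on the underside divided by the number seeded. With equal seeding, the denominators cancel, as does any proportional loss during fixing and staining that the groups share.

E2F2 regulates the cell cycle, so it is natural to ask whether slower multiplication could pass for poorer migration. However, MDA-MB-231 cells take roughly 25 to 35 hours to double, which allows only about a 13 to 18% increase during your assay, and probably less just after trypsinization. Even complete arrest of the knockdown would therefore move a true ratio of 0.50 only to roughly 0.43. A partial slowing, which is far more plausible for clones you have been able to expand, would shift it by a few percent. You can report the ratio to scrambled control as relative migration, using the three occasions as your independent replicates.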